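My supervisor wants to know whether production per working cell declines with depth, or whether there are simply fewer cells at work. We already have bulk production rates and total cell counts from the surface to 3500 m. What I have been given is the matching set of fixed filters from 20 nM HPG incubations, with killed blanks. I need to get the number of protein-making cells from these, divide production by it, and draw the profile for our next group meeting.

In sluggish communities, much of the active population sits barely above background, so the number detected depends on how the filter is prepared. That number is my denominator. If I miss half the deep cells, I double their apparent production and might erase a real decline.

Three choices matter most. I need picolyl azide, as the ordinary kind gives around half the positives. I must avoid clicking through agarose, which makes the background about twice as bright. And I should get faint cells off the membrane, which should dim the background about threefold.

At the bench, I'll cut unembedded wedges, blanks included, and skip the enzymes. Each will sit for 30 minutes, dark and at room temperature, in 300 µl of fresh copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide. I'll wash three times in about 20 ml of ultrapure water and dry at 37 °C for 10 minutes. Should anyone want CARD-FISH, embedding in 0.1% low-melting agarose, permeabilisation and hybridisation go here, after a retention pilot, since that combination is unproven.

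Next I'll dry each wedge, cells downward, onto a thin coat of 3% gelatine and pull the membrane away. I'll check recovery against starting counts and look for cells left behind, because fragments can pad totals by 10–20%.

At the microscope I'll try two seconds, check saturation, and then lock the exposure for at least 800 DAPI cells per replicate. A positive needs both signals, with the cutoff admitting under 2% of killed cells. For a cross-check, I'll calculate individual activity as mean grey value × signal area / incubation hours.

Production per active cell is then bulk production / (total abundance × active fraction).

Below 2000 m I may still undercount, so those rates could be too high. The evidence for this workflow is slim, and methionine microautoradiography on a future parallel incubation would test my fractions.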